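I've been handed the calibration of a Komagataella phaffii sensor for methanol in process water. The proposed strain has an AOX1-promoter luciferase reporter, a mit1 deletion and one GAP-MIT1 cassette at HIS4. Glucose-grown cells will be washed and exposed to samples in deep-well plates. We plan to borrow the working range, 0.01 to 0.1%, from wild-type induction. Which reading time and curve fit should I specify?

Both choices assume that the circuit keeps its usual behaviour after its activator has been moved to a constitutive promoter. Yet when a stimulus normally raises the activator's own production, that rise is part of the response. Without it, cells may start quickly on their existing stock and then lag.

In our sensor, Mit1 made on glucose could give an encouraging signal at one hour, before native induction would overtake it. I might fix the assay on that passing advantage, with a working range belonging to a different strain.

The strain has to be settled first. One GAP-driven MIT1 copy leaves AOX1 and DAS underexpressed, methanol growth slow and formaldehyde clearance late. Doubling it restores growth but not the normal concentration response, which is the property our calibration borrows.

I'll ask for a native-promoter MIT1 sensor. Any GAP versions we keep will be compared with it at one and two verified copies, with hourly transcripts through four hours and formaldehyde measured alongside growth. I'll also compare transcripts after two to three hours in 0, 0.01, 0.1 and 1% methanol, expecting the native peak near 0.1%. Then I'll choose the reading time from the native-promoter sensor's own light output and fit only its rising range.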